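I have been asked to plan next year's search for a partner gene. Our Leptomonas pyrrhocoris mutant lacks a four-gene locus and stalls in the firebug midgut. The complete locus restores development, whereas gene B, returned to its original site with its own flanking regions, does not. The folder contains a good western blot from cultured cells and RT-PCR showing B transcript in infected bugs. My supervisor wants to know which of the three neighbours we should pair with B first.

The search assumes that B protein was present in the bugs and was not enough. Trypanosomatids regulate expression mostly after transcription, so both checks could pass with no protein there. Before choosing partners, I will stain gut-derived cells beside the rescuing whole-locus line and wild type, matching stages by morphology and setting background from gut-derived deletion cells. Comparable, correctly located protein would justify the search. Missing protein would leave B's sufficiency unresolved, and if the cells never reach the expressing stage, its absence could be either the cause or the result of the stall.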